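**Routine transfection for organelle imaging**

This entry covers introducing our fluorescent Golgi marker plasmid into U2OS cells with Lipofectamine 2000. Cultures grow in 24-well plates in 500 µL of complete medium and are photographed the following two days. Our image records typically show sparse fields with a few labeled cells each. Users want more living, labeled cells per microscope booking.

1. Add Q-VD-OPh to 100 µM (1 µL of 50 mM stock) 20 minutes before transfecting. This pan-caspase inhibitor blocks the apoptosis that lipofection can cause even in complete medium.
2. Apply the complexes and retain the inhibitor for 48 hours, because protection can increase both survival and the labeled fraction.
3. On first use, include matched DMSO wells, since benefit is established in few lines. Count floaters too, because photographs miss them.
4. Omit the inhibitor when examining caspase-dependent events, which it would suppress.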